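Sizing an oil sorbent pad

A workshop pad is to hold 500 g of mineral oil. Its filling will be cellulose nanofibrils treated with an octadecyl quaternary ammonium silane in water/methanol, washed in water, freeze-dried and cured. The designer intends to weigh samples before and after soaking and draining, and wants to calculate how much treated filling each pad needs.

Bare cellulose foam also absorbs oil, so weighing can conceal a failed treatment. Conventional pH 4 treatment leaves at least one variety of nanofibril essentially free of silane when washing precedes curing. Reaction at pH 8 gives that variety wash-resistant silane, together with some roughly 10 µm particles.

Therefore, premix the silane at pH 8 for 2 h and react for 24 h. Rinse a cured sample with water and ethanol, and confirm infrared bands near 2850 and 1467 cm⁻¹ against untreated fibrils. Calculate capacity as mass gained divided by dry mass, and specify 500 g divided by that capacity as the minimum filling.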